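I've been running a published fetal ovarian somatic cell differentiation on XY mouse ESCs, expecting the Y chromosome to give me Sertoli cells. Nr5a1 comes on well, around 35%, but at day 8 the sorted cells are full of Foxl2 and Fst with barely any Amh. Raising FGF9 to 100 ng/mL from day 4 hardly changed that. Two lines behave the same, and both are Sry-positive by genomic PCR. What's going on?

Most likely the protocol is overriding the Y. You're making gonadal cells, but Sry has only a brief window to establish Sox9, and WNT signalling favours granulosa fate. Extra FGF9 can't substitute for inhibiting WNT. The early CHIR may contribute, but keep it because it drives Nr5a1 induction.

On day 4, wash out any PD0325901 and add 20 µM IWR-1, with 20 ng/mL BMP4 and FGF9 back at 2 ng/mL. The customary 2 µM may be too little. BMP4 can stay, since Sertoli-like cells form in its presence. On day 8, sorted cells should have more Amh and less Foxl2 and Fst than an untreated control.

If not, try starting a day either side, and measure Sry and Sox9 RNA daily from days 3 to 7, using no-RT controls because Sry is easily confused with genomic DNA. A Sox9 rise that fades suggests ovarian signals are winning. Weak or late Sry suggests timing or strain background, so try another background, with inducible Sox9 as the fallback.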